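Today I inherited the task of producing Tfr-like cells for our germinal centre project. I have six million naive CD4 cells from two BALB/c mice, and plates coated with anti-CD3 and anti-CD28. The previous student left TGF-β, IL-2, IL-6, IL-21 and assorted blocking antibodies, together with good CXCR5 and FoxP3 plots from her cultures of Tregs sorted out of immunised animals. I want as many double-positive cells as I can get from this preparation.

Her cells were already Tregs when they left the mouse, whereas mine are naive. Hers could keep FoxP3 through IL-6 and IL-21, but mine would lose nearly all of it. They do not need those cytokines anyway, because TGF-β brings up CXCR5 as well as FoxP3. I will add TGF-β, anti-IFN-γ and anti-IL-4 at seeding and nothing afterwards. IL-2 would suppress CXCR5 and anti-IL-2 would weaken FoxP3, so both stay on the shelf. After 3.5 days in the same wells, I will stain, expecting roughly 40% or more to be double-positive.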